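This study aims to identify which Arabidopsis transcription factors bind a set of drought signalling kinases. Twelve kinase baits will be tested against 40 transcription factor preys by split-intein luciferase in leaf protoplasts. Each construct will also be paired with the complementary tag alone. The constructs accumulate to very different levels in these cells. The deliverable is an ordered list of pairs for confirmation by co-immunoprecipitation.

**Rationale.** Pairs will be judged against an empirically fitted background. Raw luminescence, S, favors highly expressed constructs. Dividing by the product of the tag-only readings, B × P, corrects this only if background is proportional to that product. Where the log-log slope is well below one, division demotes well-expressed binders and lifts weakly expressed non-binders.

**Reference pairs.** We will assemble 100 presumed non-interacting pairs spanning the candidates' values of B × P. Because the study proteins share a pathway, these pairs will combine them with unrelated plant proteins. Eighty will be used for calibration, and twenty spread over the range will be reserved for validation. All will be assayed alongside the candidates, established interactors and tag-only controls in one protoplast preparation.

**Model.** Least squares on the calibration pairs will estimate both coefficients of log10 S = α + β·log10(B × P). Candidates will be excluded because true binding could distort the baseline. No slope will be imported from another system.

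**Primary outcome.** Each pair's score will be log10 S − α − β·log10(B × P), listed in descending order. Pairs exceeding the 95th percentile of calibration scores will qualify for confirmation.

**Diagnostics.** Calibration and validation scores will be plotted separately against log10(B × P). Both should lie in a tight, horizontal, uncurved band. Candidates outside the calibrated interval will be marked as extrapolations. Using established interactors and validation pairs, we will report ROC area and sensitivity at high specificity for the raw signal, the ratio and the fitted score. A β near one would indicate that the ratio is adequate.

**Limitations.** Support for this correction is narrow, and its benefit in protoplasts will be judged from these diagnostics. Low-scoring pairs will be reported as undetected, since they may still bind and could register with another tag orientation.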